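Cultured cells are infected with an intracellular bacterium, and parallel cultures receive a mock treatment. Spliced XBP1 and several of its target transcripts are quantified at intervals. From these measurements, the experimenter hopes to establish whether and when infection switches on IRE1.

Spliced XBP1 requires both cleavage by IRE1 and ligation by RTCB. If infection depletes RTCB, the product and its targets can therefore stay flat despite activation. Signalling from phosphorylated IRE1 to JNK requires neither reaction.

It follows that activation must be measured upstream. From 1 hour onward, immunoblot IRE1 and its Ser724 phosphorylation. Correcting for abundance and baseline gives:

R = (phospho/total, infected) ÷ (phospho/total, time-matched mock).

R reproducibly above 1 indicates activation, ideally supported by IRE1-dependent JNK phosphorylation. Blot RTCB and score splicing separately. Reports of this uncoupling are inconsistent, so test it in your system.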